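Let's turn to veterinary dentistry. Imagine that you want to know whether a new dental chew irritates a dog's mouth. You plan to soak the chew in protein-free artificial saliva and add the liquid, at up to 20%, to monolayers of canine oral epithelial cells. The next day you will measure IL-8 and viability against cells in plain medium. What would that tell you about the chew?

Notice that only the treated wells get saliva. In primary human oral epithelial monolayers in EpiLife, 5–20% of that fluid alone drives IL-8 progressively upward, as far as about fifteenfold, with normal viability. Whether dog cells follow suit is unsettled, so healthy cells won't clear your vehicle.

Start with chew-free saliva at 5, 10, 15 and 20% against medium, reading every endpoint. Consider 3D tissue if you can get it, since human EpiOral shows no consistent IL-8 rise, and check its blank too. Let those readings pick your recipe, percentage and model, then judge the chew against matching saliva.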